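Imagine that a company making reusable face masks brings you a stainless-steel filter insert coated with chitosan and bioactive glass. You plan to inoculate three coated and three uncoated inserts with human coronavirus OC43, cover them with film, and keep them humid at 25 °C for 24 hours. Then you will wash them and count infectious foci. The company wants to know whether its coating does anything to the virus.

A quick subtraction could have you calling this coating inactive when all you know is that it fails to outdo steel. Bare steel filter takes recoverable OC43 down by some 4.5 log in a wet day. Most likely the metal inactivates the virus, though the mesh might slowly trap it. On plastic, you lose less than one log. So a coated insert can tie with steel, or lose to it, and still leave hundreds of times less virus than plastic.

What do you add? Three sterile plastic dishes, with the same inoculum, film and incubation. Also wash extra bare inserts immediately after inoculation.

Now work in mean log₁₀ titres per cm². Immediate recovery minus plastic is natural decay. Plastic minus bare is the steel's effect. Bare minus coated is your standard reduction. Plastic minus coated describes the whole insert, and you must flag it as nonstandard.

I expect this coating does have wet activity of its own, but beating plastic doesn't isolate it. Give the company both comparisons, and credit the coating only if it beats the uncoated insert.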